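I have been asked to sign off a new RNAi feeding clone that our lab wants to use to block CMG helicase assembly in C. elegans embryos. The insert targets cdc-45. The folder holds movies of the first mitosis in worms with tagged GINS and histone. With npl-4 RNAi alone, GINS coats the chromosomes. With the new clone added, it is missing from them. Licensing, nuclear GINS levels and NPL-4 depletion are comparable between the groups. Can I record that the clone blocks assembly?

These images arise because npl-4 RNAi prevents CMG unloading, leaving helicases from S phase on mitotic chromosomes. Losing that signal is ambiguous when the depleted protein might act after assembly, since failed activation also leaves little mitotic CMG. For such a protein, I would check whether GINS persists on the condensed chromosomes just after meiosis II. Here, though, the target is CDC-45, a subunit of the helicase itself. Without it, there is no complete CMG waiting to be activated. The usual reading holds, and I will record that the clone blocks assembly.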